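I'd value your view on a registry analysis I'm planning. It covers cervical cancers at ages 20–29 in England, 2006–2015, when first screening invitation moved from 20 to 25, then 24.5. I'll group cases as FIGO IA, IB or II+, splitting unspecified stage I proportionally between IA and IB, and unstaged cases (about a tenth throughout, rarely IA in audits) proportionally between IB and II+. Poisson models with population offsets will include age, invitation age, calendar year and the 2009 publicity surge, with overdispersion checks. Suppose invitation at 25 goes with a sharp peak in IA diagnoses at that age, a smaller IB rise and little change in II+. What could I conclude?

The allocation of unstaged cancers deserves a check, since it places them all in the higher stages. They make up only about a tenth of cases, however, that share is stable, and audits show they are rarely IA. Even if a fifth were really IA, only about 2% of all cases would move. The rule also cannot create the IA peak, because it adds nothing to IA. Distorting the IB or II+ pattern would require missing stage to vary substantially with age and invitation policy, which nothing here suggests. Repeating the analysis with staged cases alone, and without splitting unspecified stage I, should show much the same shape.

A second concern is that invitation age is tied to birth cohort and calendar time, so changing HPV exposure or publicity could masquerade as a policy effect. Those influences should raise rates across several adjacent ages, whereas this peak sits sharply at first invitation, and the model already allows for year and the 2009 surge. Vaccinated cohorts barely reach 25 by the end of the study. A peak that moves to 24.5 with the invitation would strengthen the attribution, provided age is grouped finely enough.

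The more important limit is that screening changes when cancers are found. IA disease is usually asymptomatic, so a first screen collects cases accumulated over several years. Some would previously have been diagnosed earlier, and some might have been prevented by treating precancer. The peak alone cannot separate these, although cumulative incidence to age 30 would help in cohorts with enough follow-up.

The supported conclusion is that first invitation at 25 is associated with a concentration of diagnoses at that age, most plausibly through detection of prevalent, mainly microinvasive cancers, with no evident increase in II+ disease. The smaller IB rise should be reported because it can mean more extensive treatment, and the II+ confidence interval should show how large an increase remains possible. Effects on mortality or on women over 29 are not established.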